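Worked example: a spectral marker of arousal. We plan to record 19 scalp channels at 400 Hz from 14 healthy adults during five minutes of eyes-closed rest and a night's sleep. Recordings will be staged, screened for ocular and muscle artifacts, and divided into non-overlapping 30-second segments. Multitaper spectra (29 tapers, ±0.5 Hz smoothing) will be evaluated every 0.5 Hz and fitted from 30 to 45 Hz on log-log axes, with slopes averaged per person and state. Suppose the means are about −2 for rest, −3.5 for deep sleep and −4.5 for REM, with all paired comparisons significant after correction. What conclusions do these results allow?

On their face, the results show that 30–45 Hz power falls off more steeply in sleep than in rest, and most steeply in REM.

Could the segment length and its tapers have created that pattern? Thirty seconds with ±0.5 Hz smoothing gives a time-half-bandwidth product of 15, for which 29 tapers is the standard number. Distortion would require smoothing broad enough to reshape the fitted spectrum, but a 1 Hz window barely alters a smooth curve spanning 15 Hz. Taper number mainly controls noise, and the small bias from taking logarithms shifts the line's height without tilting it. All states also share the same settings. These choices cannot plausibly produce slope differences of 1 to 2.5.

The straightforward reading holds. In these healthy adults, mean scalp spectral slope distinguishes all three states, steepening by about 1.5 from rest to deep sleep and by another 1 in REM. It marks sleep against wakefulness at the group level, even for REM, whose conventional EEG looks relatively wake-like.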